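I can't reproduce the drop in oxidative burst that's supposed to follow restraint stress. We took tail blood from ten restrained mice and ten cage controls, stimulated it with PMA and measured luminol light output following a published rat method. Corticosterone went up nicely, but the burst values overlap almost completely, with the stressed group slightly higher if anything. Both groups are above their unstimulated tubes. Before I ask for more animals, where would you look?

I'd look at neutrophil numbers first. Restraint can raise the circulating count, so more cells could hide a weaker burst per cell. Your corticosterone and unstimulated tubes suggest that both the stressor and the assay worked.

1. Divide each mouse's background-subtracted area under the curve by its neutrophil count. If you have no counts or smears, collect total and differential counts next time.
2. Compare your timing with the paper's. Brief stress can prime neutrophils, while suppression is more typical of prolonged or repeated stress. Sample before, immediately after and about two hours after restraint.
3. Check the controls' handling. Warming and tail bleeding are stressors too, so bleed within three minutes of touching the cage, alternate groups and keep the delay to assay constant.
4. Titrate PMA from about 10 nM to 10 µM on spare blood, and choose a submaximal dose, since the rat dose may mask a difference. PMA bypasses surface receptors, so try opsonised zymosan alongside it.

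Start by replotting your existing curves for peak, time to peak and area, then pilot the counts and titration before requesting more animals. If it remains unclear, dihydrorhodamine 123 flow cytometry measures burst per neutrophil directly. Should that also show no drop, report the effect with its confidence interval, as the rat finding may not hold for your strain and protocol.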